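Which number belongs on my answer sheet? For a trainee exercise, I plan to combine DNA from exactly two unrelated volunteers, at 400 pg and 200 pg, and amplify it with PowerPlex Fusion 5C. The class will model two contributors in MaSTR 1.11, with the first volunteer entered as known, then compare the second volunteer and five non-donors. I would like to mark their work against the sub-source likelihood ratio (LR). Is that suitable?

Use the sub-source LR, just as you planned. In a two-person model with one person known, that figure, which MaSTR calls Simple, is identical to the Overall ("sub-sub-source") LR.

The choice becomes serious when a mixture of three or four people is modelled with one person more than it contains. Non-donors then receive Simple values from around ten thousand into the tens of billions, although Overall leaves them near or under 1. Simple runs higher because it disregards which contributor position a person occupies. Overall keeps the person in a single position throughout the profile and then averages over the positions available, so it is the one to report for those mixtures.

Your exercise has two donors by construction, and the known volunteer fills one of the two positions. Everyone the trainees compare can occupy only the remaining one, which leaves nothing for the two calculations to disagree about. You also have no uncertain count to explore with further runs. Run the two-person model and put its sub-source values on the answer sheet.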